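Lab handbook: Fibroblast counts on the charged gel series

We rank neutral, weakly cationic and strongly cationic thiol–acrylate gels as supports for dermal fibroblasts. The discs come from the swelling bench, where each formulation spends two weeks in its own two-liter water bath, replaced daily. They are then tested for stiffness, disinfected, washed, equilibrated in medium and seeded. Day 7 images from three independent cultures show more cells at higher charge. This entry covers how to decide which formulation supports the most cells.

A hasty ranking would overstate its certainty by treating every image as a replicate. The trend itself can be read normally. Charge can look falsely essential when cured gels get only a brief rinse, probably because residues hinder cells and strong charge compensates. These discs have already spent two weeks in frequently replaced water, which does the work of dialysis, so no further purification group is needed.

1. Count live cells in fields chosen by a fixed pattern, because choosing by eye favors crowded patches.
2. Divide each count by the field area in mm², so that different image sizes are comparable.
3. Average the fields for each formulation within each culture, because the culture is the independent unit.
4. Compare formulations by ANOVA with culture as a block, since some cultures grow better on everything.
5. Report the ranking with stiffness and swelling, because both can change along with charge.
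6. Record the bath schedule, so that others can prepare equivalent discs, and take the best formulation forward.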